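Flow cytometry can test whether a protein displayed on cells still binds its target amid blood-like amounts of albumin. But albumin itself can brighten binders, possibly through crowding or reduced loss of target to plastic, while negative controls stay flat. An abundant bystander can thus alter a signal in ways that blanks miss.

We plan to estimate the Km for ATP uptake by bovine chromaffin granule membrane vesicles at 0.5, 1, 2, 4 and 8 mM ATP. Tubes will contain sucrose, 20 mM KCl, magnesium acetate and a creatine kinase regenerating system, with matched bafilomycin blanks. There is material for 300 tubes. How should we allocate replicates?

Replication cannot expose an ingredient that never varies. Chloride, like albumin, changes the specific signal, so subtraction leaves its effect intact. Its direction must be learned separately: uptake peaks at a chloride concentration that rises with ATP, for reasons unknown. Thus 20 mM inhibits the low-ATP tubes while roughly suiting the highest, inflating the apparent Km. Failing membrane potential does not account for this inhibition.

Spend the tubes on retuning. At each ATP concentration, test 0, 2, 5, 10, 15, 20, 30, 50 and 100 mM chloride, with reactions and blanks in triplicate, making 270 tubes. Balance with acetate, and avoid inhibitory sulfate, phosphate and phosphoenolpyruvate. Report each optimum, and quote any Km with its chloride concentration.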